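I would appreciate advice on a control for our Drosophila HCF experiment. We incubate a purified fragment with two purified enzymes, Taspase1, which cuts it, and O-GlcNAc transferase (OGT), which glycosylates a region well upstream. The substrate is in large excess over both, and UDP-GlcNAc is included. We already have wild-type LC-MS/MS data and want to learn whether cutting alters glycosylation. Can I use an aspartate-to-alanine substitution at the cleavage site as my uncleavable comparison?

Yes, use that substitution. Cleavage-site mutants can mislead when a single enzyme performs both reactions. In human HCF-1, for example, replacing the cleavage-site glutamate tightens OGT binding and lowers nearby glycosylation, probably by holding the enzyme at the uncut repeat. That situation calls for docking mutants and deletions. Your fragment is cut by Taspase1, so you are not altering a site that OGT engages for cleavage, and the ordinary control is appropriate.

1. Inspect your existing spectra for a well-detected upstream peptide that excludes the mutated residue. If coverage requires extra lysines, add the same ones to both constructs and check that neither reaction changes.

2. Make the aspartate-to-alanine protein and purify it alongside wild type. Check that the two are similarly soluble and intact.

3. Incubate each with OGT and UDP-GlcNAc, with and without Taspase1, at matched concentrations. Sample several times before glycosylation levels off, since a late endpoint can conceal a difference in rate.

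4. Confirm on a gel that wild type is cut early enough to influence the result and that the mutant stays whole.

5. Digest the wild-type precursor, its upstream product and the mutant separately for LC-MS/MS. Calculate each glycoform's fraction as its signal divided by the combined signal of every form of that peptide, counting the unmodified form.

6. Repeat with independent reactions, and compare the distributions against the variation between them.

The two proteins should be glycosylated alike without Taspase1. If adding the protease shifts wild type but leaves the mutant unchanged, conclude that cleavage affects glycosylation under these conditions. If the distributions stay alike despite efficient cutting, cleavage has little effect on that peptide. Your proposed pair of constructs is enough to answer the question.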